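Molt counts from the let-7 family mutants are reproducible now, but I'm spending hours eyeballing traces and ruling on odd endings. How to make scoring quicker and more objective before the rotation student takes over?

I'd script the scoring and review only flagged traces. Divide each trace by its 12-hour moving average and call a molt when it stays below about 75% for at least an hour. Tune those settings on 30 to 50 traces you've already scored, then test on a separate set and freeze them.

Give odd endings fixed categories: completed molt, dip without recovery, spike after a completed dip (probable rupture), rise replacing a dip, and recording ended too soon. A rise replacing a dip can mean failed pharyngeal cuticle shedding. That's uncertain in let-7 family mutants, so check worms from those wells for cuticle stuck at the mouth, and count confirmed cases separately as attempted molts. Censor at death, treating that count as a minimum, and flag shallow late dips, since extra molts in these mutants can be weak.

Have the script save annotated plots with genotypes hidden. Give the student a page of example traces, score 20 independently, and turn any disagreements into written rules.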